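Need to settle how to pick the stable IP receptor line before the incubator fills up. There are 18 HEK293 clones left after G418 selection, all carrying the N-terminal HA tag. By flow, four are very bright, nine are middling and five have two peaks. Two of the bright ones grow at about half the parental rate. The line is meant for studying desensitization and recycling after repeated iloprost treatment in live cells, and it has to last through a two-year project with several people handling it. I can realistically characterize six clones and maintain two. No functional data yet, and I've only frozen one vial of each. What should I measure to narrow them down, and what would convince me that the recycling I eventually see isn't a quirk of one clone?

I'd choose on stable, moderate expression and normal growth, taking forward five middling clones and one normally growing bright clone as an expression comparison. High receptor numbers can mask desensitization and saturate trafficking machinery. Drop the slow growers, which risk being overtaken by low expressers, and the two-peaked clones, which are probably mixed or unstable.

First, freeze three to five more vials of each of the six and test for mycoplasma. Keep the other frozen vials as reserves, then measure the following:

- Run iloprost cAMP curves, roughly 1 pM to 1 µM, alongside parental cells. Check blockade with an IP antagonist, since iloprost also activates EP receptors.
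- Pretreat with 100 nM iloprost for 30 to 60 minutes, wash and repeat the curve. Look at both EC50 and maximum, and include wells without rechallenge to reveal carryover.
- Follow surface HA by flow during up to three hours of treatment, then for two hours after washout. Image once to confirm that the resting receptor is mostly at the surface.
- Recheck expression, doubling time and potency after ten passages and a thaw.

Keep two stable clones that behave like the majority, ideally from separate original plates and differing a few-fold in expression. Resist choosing the most dramatic recycler. If too few pass, return to the four remaining middling clones.

I'd believe the recycling if its rate and extent agreed in both clones over three independent experiments, and the key result held in a pool or low-level transient transfection. Use an HA antibody pulse-chase to show that internalized receptors actually return, because surface recovery can also come from new synthesis. If the clones disagree regardless of expression, switch to a sorted pool or a single-site Flp-In line.

For the two years, bank about ten master and twenty working vials per finalist, and have everyone thaw afresh after 15 passages.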